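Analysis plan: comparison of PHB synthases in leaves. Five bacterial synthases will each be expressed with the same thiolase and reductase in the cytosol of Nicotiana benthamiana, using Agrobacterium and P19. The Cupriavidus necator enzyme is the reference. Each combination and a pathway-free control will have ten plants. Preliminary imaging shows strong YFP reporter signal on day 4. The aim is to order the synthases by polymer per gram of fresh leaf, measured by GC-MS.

The primary endpoint will be PHB on day 13, following infiltration on day 0 and re-infiltration of the same marked tissue on day 5. Both rounds will use identical mixtures prepared from fresh cultures, and controls will be treated alike.

The reporter maximum will not set the sampling date. Polymer formation in this compartment lags well behind expression, so measurements within the first five days could fail to distinguish working synthases from inactive ones. Possible toxicity will be handled by scoring leaves at collection.

About 100 mg of tissue per plant will be weighed, frozen, washed and derivatised. The ratio of m/z 189 to the internal standard at m/z 203 will be converted to PHB using a pure polymer calibration. Synthases will be ordered only if the reference lies above the control and the limit of quantification. Absence of an endpoint immunoblot band is not grounds for exclusion.

Intermediate dates and a single infiltration with late sampling remain unvalidated. Either change would first require a pilot demonstrating quantifiable polymer.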